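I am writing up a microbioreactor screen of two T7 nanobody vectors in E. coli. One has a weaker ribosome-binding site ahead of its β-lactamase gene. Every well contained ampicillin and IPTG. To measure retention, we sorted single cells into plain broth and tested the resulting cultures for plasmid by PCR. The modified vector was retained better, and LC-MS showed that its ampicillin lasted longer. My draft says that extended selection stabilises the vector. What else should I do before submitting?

Test that sentence by repeating the screen with wells that contain no ampicillin. Your modification both slows drug destruction and reduces how much marker protein the cells make. Sorting and PCR identify carriers, but cannot reveal which change helped them. In induced T7 cultures, essentially the whole gain can remain without antibiotic.

Run both vectors with and without ampicillin, each with and without IPTG, using washed inocula and a dose that the modified strain tolerates. Sort at induction, every few hours, and overnight. Calculate retention as PCR-positive cultures divided by all cultures tested, then subtract the original vector's value from the modified vector's value in each condition.

Also use your LC-MS time course to find when ampicillin falls below the host's minimum inhibitory concentration. Most production may happen after that point.

If the gain shrinks or vanishes without drug, selection has a role. If it stays similar, call it independent of selection and report drug stability separately. Meanwhile, present reduced burden as your leading hypothesis, while acknowledging that it is unproven.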